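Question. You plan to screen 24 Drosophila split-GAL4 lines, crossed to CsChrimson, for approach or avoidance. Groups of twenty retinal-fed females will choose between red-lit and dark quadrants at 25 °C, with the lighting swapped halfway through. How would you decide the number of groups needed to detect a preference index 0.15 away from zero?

Model answer. The proposed test compares a whole treatment with its absence. Such comparisons credit the active feature with anything its delivery does. Beetle larvae lacking a digestive enzyme, for instance, survive better even on boiled enzyme, probably because it is food, so a vehicle control exaggerates the value of catalysis.

Here activation is delivered by light, which may itself move flies. Limited evidence shows that empty split-GAL4 controls can be attracted to red light, for unknown reasons, even when empty conventional GAL4 controls are not. If the baseline were +0.2, neutral lines would look attractive and a line scoring zero would be driving avoidance. Replication cannot remove that error.

I would therefore size the screen for a difference from a matched control. Cross flies carrying both empty hemidrivers to the same effector stock, match retinal and rearing, and interleave them with the lines. Estimate standard deviations in a pilot, then choose numbers of independent groups to detect a difference of 0.15, using the standard error √(s₁²/n₁ + s₂²/n₂) and correcting for 24 comparisons.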